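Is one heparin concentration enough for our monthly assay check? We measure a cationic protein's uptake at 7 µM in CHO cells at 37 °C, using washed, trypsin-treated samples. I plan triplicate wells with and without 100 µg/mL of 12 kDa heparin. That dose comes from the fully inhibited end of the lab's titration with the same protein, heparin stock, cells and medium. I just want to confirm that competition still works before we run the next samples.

A hasty single-dose result can wrongly suggest that a protein has no use for heparan sulfate. That happens when someone picks an untested dose, sees no block and stops there. With at least one cationic protein on CHO cells at 37 °C, long-chain heparin below about 25 µg/mL increases the signal up to fivefold, although high doses nearly abolish it. Low doses inhibit a different cationic peptide, so a new system needs a titration whatever its mixing ratio.

Your dose already comes from such a titration, with matching materials and conditions. You know which way it moves the signal, and repeating the whole curve monthly would add little to this check.

Run your triplicates side by side, wash and trypsinize them identically, and subtract the blank from cells given no protein. Divide the mean with heparin by the mean without it, and compare that fraction with your usual acceptance limit. Heparinases or deficient cells would answer the separate question of dependence, which you aren't asking here. Go ahead with 100 µg/mL alone.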